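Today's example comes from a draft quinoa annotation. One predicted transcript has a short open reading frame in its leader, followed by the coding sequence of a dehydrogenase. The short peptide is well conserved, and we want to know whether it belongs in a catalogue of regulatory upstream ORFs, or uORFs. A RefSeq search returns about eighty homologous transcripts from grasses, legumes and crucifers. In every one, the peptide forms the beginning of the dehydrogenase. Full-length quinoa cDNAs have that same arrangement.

Your instinct is probably to call this a piece of the enzyme and strike it off. When would that instinct mislead you? It fails when fused transcripts are a minority. A real regulatory uORF can be joined to the main ORF in roughly a quarter of homologous transcripts, even in distant lineages, because its gene also makes fused splice variants. That is why, in plants, we keep candidates whose fused share is below 0.3.

Now look at what we have. Every homologue is fused, so the share is 1, and quinoa's own cDNAs agree. We have no population of transcripts carrying a separate uORF. The only evidence for separation is a computer prediction in a draft annotation.

So your instinct is right, and we proceed in the ordinary way. Remove the candidate from the catalogue, align the cDNAs to the genome, and correct the gene model so that the coding sequence includes this segment. Its conservation is readily explained by its being the N-terminus of a conserved enzyme.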